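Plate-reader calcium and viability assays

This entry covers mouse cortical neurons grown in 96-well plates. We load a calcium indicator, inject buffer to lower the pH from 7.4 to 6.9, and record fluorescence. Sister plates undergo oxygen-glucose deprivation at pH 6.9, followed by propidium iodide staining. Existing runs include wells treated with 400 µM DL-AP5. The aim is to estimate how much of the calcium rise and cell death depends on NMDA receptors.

Subtracting the DL-AP5 wells from vehicle wells assumes that the drug only removes NMDA receptor activity. At this pH, its L-isomer also potentiates acid-sensing ion channel 1a (ASIC1a), which can raise calcium directly and through depolarization. The subtraction may therefore underestimate the NMDA receptor share.

1. **Use pure D-AP5 at 50 µM.** It lacks this action. For broader blockade, add 10 µM NBQX and, for metabotropic receptors, 10 µM LY341495. Include the drugs in the injected buffer to prevent dilution.

2. **Give every treatment an ASIC control.** Run vehicle and D-AP5 with and without 100 ng/mL psalmotoxin-1, or in wild-type and ASIC1a knockout neurons. Protection confined to wells without ASIC1a activity points to a hidden NMDA receptor component. Any signal attributed to ASIC1a should disappear in the knockout.

3. **Sample the medium for glutamate.** Glutamate itself potentiates ASIC1a, like aspartate, NMDA and AMPA. During deprivation, even the recommended cocktail can increase glutamate severalfold and aggravate ASIC-dependent death.

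4. **Match final well pH within 0.02 units.** Check after drugs and injectate have mixed, since a 0.1-unit mismatch rivals the potentiation itself.

5. **Leave CGS19755 off the plate.** It also prevents glutamate from potentiating ASIC1a, so its effects cannot be assigned to NMDA receptors alone.

6. **Validate other antagonists, including CNQX, by patch clamp.** Use ASIC1a-expressing cells lacking glutamate receptors to isolate direct effects. Step from pH 7.4 to 7.0 with and without glutamate, allowing over a minute for recovery. Do not screen at pH 6.0, where saturation conceals potentiation of the peak.

7. **Describe old runs narrowly.** Write "DL-AP5 did not protect" where that applies, and repeat with separate D-AP5 and L-AP5 wells. The supporting evidence is still limited, and the idea that L-AP5 cancels protection remains an inference that those wells can help test.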